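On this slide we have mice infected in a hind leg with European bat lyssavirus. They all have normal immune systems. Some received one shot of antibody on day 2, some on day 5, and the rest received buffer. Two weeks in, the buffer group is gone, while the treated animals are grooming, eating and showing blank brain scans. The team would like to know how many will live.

Most people would count the healthy mice now, which confuses dying later with surviving. One shot may just hold the virus back. It can surge two or three weeks after treatment, and animals can still die past the two-month mark.

So watch them for months, keep scanning leg, spine and brain, and only then count. Do that for each treatment day, because sooner usually wins, but exceptions are possible. And remember that labs get mixed results here. Check the timing effect and late relapse in your own system.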